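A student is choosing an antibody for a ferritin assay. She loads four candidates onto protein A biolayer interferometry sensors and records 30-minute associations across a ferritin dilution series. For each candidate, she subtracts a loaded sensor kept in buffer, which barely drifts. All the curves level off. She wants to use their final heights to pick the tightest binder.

**What is the usual approach, and its flaw?** Fitting subtracted plateaus assumes that bound and free antibodies leave protein A equally fast. Some leave faster after binding antigen, which the reference never encounters.

**Why might her ranking be wrong despite steady references?** Antibody loss can cancel continuing ferritin binding, creating low, early plateaus for some candidates only.

**What should she do before choosing?** She should record each candidate in her highest ferritin concentration for up to two hours, alongside buffer and unrelated-protein controls. Any whose raw signal falls faster only in ferritin needs remeasuring with covalent coupling.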